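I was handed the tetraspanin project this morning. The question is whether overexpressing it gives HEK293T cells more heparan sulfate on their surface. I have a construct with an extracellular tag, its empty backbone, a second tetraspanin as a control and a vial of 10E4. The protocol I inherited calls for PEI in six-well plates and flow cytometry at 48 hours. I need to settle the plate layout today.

The standard layout gives every well the same PEI dose and assumes its effect divides out. That fails if my protein changes the response to PEI. The polymer binds heparan sulfate proteoglycans and promotes their uptake. If my tetraspanin slows this and the control tetraspanin doesn't, I'll see a convincing, specific increase with no change in resting levels. More replicates would only reproduce it.

What I need most is a delivery method that leaves the signal alone. I'll make Lipofectamine the primary comparison for all three plasmids, run the same three with PEI and leave a seventh well untreated. I'll lift everything together with EDTA, since trypsin cleaves the proteoglycans, and stain with 10E4.

Before looking at the test wells, I'll compare each empty backbone with untreated cells. That shows what PEI costs at my dose and harvest time. It also tests the lipid, which is cationic and could engage proteoglycans itself. If the lipid shifts staining, I'll move to electroporation or a stable inducible line.

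Next I'll confirm similar surface expression with both reagents, using a tag antibody that doesn't bind heparan sulfate. Otherwise, poor delivery could explain a missing effect.

From background-subtracted medians, I'll calculate R = test / backbone for each reagent. Each independent transfection gives one value of log R(PEI) − log R(lipid), and I'll report their mean with a confidence interval.

If staining rises with both reagents and passes the untreated level, I have support for more resting heparan sulfate. If it only climbs back toward untreated under PEI, I'll describe a PEI-dependent effect consistent with protection. I couldn't call that reduced endocytosis without an internalization assay, because shedding or epitope masking could also lower staining. Showing proteoglycan binding wouldn't establish protection either.

I shouldn't presume the outcome. The evidence for protection is mostly qualitative and covers a single protein in a single line.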